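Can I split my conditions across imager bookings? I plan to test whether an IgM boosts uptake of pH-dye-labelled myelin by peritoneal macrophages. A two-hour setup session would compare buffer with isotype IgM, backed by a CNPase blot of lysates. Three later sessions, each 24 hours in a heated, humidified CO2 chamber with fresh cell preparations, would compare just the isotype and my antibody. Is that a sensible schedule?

Best answer: Cells deteriorating overnight on the stage is the standard objection, and your chamber deals with it. What I'd question is checking a reference under one set of conditions and then relying on it under another. A substance can look neutral early, or by one measurement, and still move the baseline later.

Your long sessions would leave the isotype as the sole witness to normal uptake. If it gradually inhibited the macrophages, your antibody would appear to pull ahead even while doing nothing, and the short session would have given false reassurance.

In microglia, control IgM can match or exceed vehicle in two-hour lysates and still depress fluorescence at 24 hours. The evidence is slim, and your macrophages may differ, but you can't assume the control is inert.

Book all three conditions together in every long session: buffer, isotype and antibody, each with cells and myelin. Calculate isotype/buffer separately for every readout and duration, which should settle whether suppression occurs. Then build confidence intervals from the log ratios across sessions. An antibody/buffer interval above 1 supports a boost, and an antibody/isotype interval also above 1 lets you call that boost specific.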